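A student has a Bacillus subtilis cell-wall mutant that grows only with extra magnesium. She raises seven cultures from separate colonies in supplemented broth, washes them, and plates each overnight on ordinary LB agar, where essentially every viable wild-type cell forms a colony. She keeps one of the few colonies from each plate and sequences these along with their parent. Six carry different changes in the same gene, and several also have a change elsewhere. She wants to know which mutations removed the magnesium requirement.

Question 1. When can the most frequently mutated gene be a poor guide to suppression, and does that apply here?

Answer. It can mislead when the procedure also selects improvements in normal cells. For example, several days of expansion through soft agar favor faster spreaders even in wild type. General adaptations may then recur in one gene while true suppressors are scattered, and sequencing identically selected wild type helps separate them. In this case, essentially every wild-type cell already passes the test of forming a colony overnight. The single plating selects for overcoming the mutant's defect, so she has no reason to spend genomes on plated wild type.

Question 2. How should she analyze the sequences?

Answer. She should use the standard count. She first removes variants present in the parent and checks coverage for large deletions. She then counts independent mutations per gene. Her separate cultures and distinct alleles indicate six separate events, which makes the recurrent gene the clear first choice. Next she examines the kinds of change, since frameshifts and premature stops would suggest that losing the gene's function is sufficient. Finally, she checks whether the seventh isolate has a change in the same operon or pathway. The additional changes in the other six have lower priority and may be passengers.

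Question 3. What would establish that the gene is responsible?

Answer. She should rebuild a candidate allele in the unselected mutant, keeping magnesium high so that construction does not select new suppressors. She then plates dilutions with and without the supplement, alongside the parent, the original isolate and wild type. A sufficient suppressor should let the rebuilt strain plate about as well as the original isolate. Restoring the normal allele should bring back the requirement, and microscopy can show whether any shape defect is corrected. Until these tests are done, she should report a strong candidate.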